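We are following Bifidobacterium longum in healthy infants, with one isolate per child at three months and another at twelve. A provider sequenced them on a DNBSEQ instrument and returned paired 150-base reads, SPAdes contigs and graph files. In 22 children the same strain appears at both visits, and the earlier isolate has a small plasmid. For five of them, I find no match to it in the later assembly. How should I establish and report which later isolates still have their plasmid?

Map the trimmed reads from those five later isolates to the plasmid from the first visit, including each later assembly in its reference so that shared sequence shows up as ambiguous. Whichever instrument produced the reads, SPAdes can discard a well-sequenced plasmid completely. The graph offers no second opinion, because it underwent the same simplification as the contigs.

Next, calculate the fraction of plasmid bases covered and the ratio of median plasmid depth to median chromosomal depth. Calibrate both on your first-visit carriers and on known negatives, as there are no established cutoffs. Almost full coverage at a carrier-like ratio means the plasmid persisted. Reads on mobile elements alone do not show that, and a faint signal could come from contamination or a minority of cells.

Then try plasmidSPAdes on the same reads, remembering that it can miss plasmids at chromosome-like depth. Request the remaining extract for PCR if anything stays unclear.

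Describe well-sequenced isolates without plasmid-specific coverage as "not detected in the reads". Loss during culture or sample preparation remains possible.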